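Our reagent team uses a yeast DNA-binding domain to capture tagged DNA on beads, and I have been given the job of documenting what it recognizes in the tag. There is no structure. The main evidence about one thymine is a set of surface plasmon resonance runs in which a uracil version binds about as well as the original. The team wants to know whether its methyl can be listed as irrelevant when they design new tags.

A quick "irrelevant" could send the designers toward tags that lack a feature the domain really uses. Uracil might bind well because the complex settles into another shape that offsets the loss, and a different base might not allow that. I know of little evidence on how often this happens, so I should test our tag.

My priority is comparing C:G with 5-methyl-C:G at that spot. I will run both beside T:A and U:A, with repeats, in duplexes of approximately 60 base pairs. At 25 °C, 0.59 ln[Kd(C)/Kd(5-methyl-C)] gives the methyl's benefit in kcal/mol, so fivefold tightening means about 1 kcal/mol.

Next come DNase I ladders for T, U and methylcytosine, each carrying a single end label. I will compare unbound samples before fully occupied ones. Uracil-specific cutting that requires protein would disqualify our original estimate.

Rescue with a normal ladder earns the label "recognition supported," without proving contact. "Probably unimportant" requires both pairs to agree within error, retained specificity and matching ladders. If both cytosine tags lose specificity, I will write "undetermined."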